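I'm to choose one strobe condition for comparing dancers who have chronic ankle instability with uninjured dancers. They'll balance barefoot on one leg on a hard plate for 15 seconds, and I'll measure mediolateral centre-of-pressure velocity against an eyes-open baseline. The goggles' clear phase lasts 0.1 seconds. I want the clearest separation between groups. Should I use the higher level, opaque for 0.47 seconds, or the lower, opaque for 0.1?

Picking the higher level assumes that the dial only adds more of one thing. When a dial also takes something else away, its largest number need not produce the largest response.

Working it out, the higher level blocks 82.5% of the time at 1.75 Hz, and the lower blocks 50% at 5 Hz. I'd gain darkness and give up speed. Perhaps quick flicker disturbs balance directly, or perhaps people keep trusting vision that is only partly spoiled. Neither has been tested. Either way, the higher level could shrink the gap, and I'd wrongly decide that the groups cope alike.

So I can't read these levels as increasing doses. What is known for this stance is that healthy adults sway little more beyond about 50% occlusion, while those with unstable ankles possibly sway most at the faster setting. That last finding is tentative and could reflect practice.

I'll provisionally choose 0.1 seconds opaque. First I'll pilot both settings in both groups, counterbalancing the order and recording failed attempts. I'll calculate 100 × (condition − baseline)/baseline, inspect the raw velocities too, and look at the group-by-setting interaction in both directions. If the choice is right, the gap should be wider at 5 Hz.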